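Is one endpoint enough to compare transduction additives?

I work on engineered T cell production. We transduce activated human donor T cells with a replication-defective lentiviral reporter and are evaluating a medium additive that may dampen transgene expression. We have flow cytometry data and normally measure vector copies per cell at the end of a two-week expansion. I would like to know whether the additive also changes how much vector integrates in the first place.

Copy number after expansion depends on which cells grew, as well as on integration. With HIV reporters, expressing T cells appear to be outgrown while silent proviruses persist, so a silencing additive could mask its own inhibition of integration. Compare conditions around day 3 using nested Alu-LTR qPCR normalized to a single-copy gene. Repeat around day 7, then divide each late value by its early one. Higher retention with additive means your endpoint overstates its relative integration. The evidence is thin and your vector may differ, so verify similar retention before trusting the endpoint.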